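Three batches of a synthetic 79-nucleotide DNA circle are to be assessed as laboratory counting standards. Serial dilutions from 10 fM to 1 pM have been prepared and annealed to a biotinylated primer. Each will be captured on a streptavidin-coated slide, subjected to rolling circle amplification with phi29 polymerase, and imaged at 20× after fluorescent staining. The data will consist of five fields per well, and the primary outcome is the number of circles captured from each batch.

Amplification will include PEG 4000 at a final 15%, supplied as 15 µl of 50% solution per 50 µl reaction, so that bright, round spots correspond approximately one-to-one with captured circles. Buffer alone produces faint, uneven, spreading objects that segmentation loses or fragments, and compaction oligonucleotides are an inadequate remedy. As transfer of this optimum between slide types is untested, spot abundance, brightness and roundness will first be assessed at 0, 10, 15 and 20%. The outcome will be the average field count multiplied by the ratio of well area to field area.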